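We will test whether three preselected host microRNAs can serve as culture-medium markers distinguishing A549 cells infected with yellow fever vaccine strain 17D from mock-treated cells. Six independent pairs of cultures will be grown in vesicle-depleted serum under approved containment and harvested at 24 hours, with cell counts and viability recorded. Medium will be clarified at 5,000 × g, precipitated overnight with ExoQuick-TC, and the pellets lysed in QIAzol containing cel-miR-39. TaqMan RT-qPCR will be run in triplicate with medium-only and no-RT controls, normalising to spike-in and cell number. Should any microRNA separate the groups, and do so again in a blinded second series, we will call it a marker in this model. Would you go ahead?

What ExoQuick brings down matters here, because the polymer is not selective for exosomes. It will also collect protein-bound microRNA, small debris and probably 17D virions, which remain in suspension at 5,000 × g. That would undermine a claim about exosomal sorting or secretion. You are claiming only a marker in culture medium, however, and a reproducible difference qualifies whichever particle carries it.

Cell damage is similar. Infected cells could leak microRNAs, but extensive cytopathic effect is unlikely at 24 hours, and your counts and viability readings will help you interpret any difference. Even leakage would distinguish infected from mock cultures, although it would not establish specificity for this virus. Depleted serum can retain bovine microRNAs identical to the human sequences, but both groups share that background, and the medium-only control reveals its size. It would mainly tend to hide a difference.

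I also considered whether the chemistry could treat the groups unequally. Residual polymer can impair extraction or amplification, and extra viral RNA might act as a carrier. The cel-miR-39 passes through the same extraction and should broadly track both effects, and adding it in QIAzol protects it from nucleases. It cannot report losses during precipitation, but with paired cultures handled alike, those are more likely to add scatter than to produce a repeatable false separation. Cell number is also a sensible denominator, since infection could shift an endogenous reference microRNA. Viral RNA is unlikely to be mistaken for a mature microRNA by these stem-loop assays.

I would go ahead as planned. I am fairly confident that none of these risks threatens the conclusion as you have worded it. A preselected microRNA that separates the groups again in the blinded series can reasonably be called a marker in this model.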